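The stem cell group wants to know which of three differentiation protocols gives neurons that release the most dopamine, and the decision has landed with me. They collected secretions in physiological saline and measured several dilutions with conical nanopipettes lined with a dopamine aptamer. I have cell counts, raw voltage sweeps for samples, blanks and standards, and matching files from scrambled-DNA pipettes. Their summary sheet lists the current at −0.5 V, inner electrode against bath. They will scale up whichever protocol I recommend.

My ranking can only be as good as the concentrations, and I doubt that summary column can supply them. When an aptamer layer contracts, its denser charge boosts the high-current branch and suppresses the low one. Slower ion movement in the compacted DNA is thought to suppress both. At −0.5 V these roughly offset, so very different cultures could appear tied. At positive bias they add. I need to go back to the sweeps.

First, I'll confirm the branches for each pipette with r = log10(|I(+V)|/|I(−V)|), looking for about −0.5 in blank. I'll also check that the tips were near 10 nm across, matching a layer about 5 nm thick, because 20 nm tips may be unresponsive.

Second, I need the expected direction. A known dopamine aptamer contracts, but I'll confirm ours from molecular dynamics or a frequency rise on a quartz crystal microbalance. Contraction means dopamine lowers the small current, and expansion would raise it.

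Third, and most important, I'll recompute every standard and sample as (I − I_blank)/I_blank at +0.5 V, with a separate empirical curve for each pipette. The response may level off far below the solution dissociation constant, so I won't force an isotherm or use dilutions on the plateau.

Fourth, I'll verify that r grows more negative with dopamine, that the high branch changes little, and that the scrambled pipettes ignore both standards and samples. The evidence for cancellation is limited, so I want to see both polarities for our tips.

If I need a transport model, I'll use a charged, permeable layer going from thickness h0 to h, with charge density ρ = ρ0·h0/h and diffusivity D = D0·h/h0. Charge alone would undershoot. The second scaling is assumed, so the model can't replace standards.

Finally, I'll interpolate concentrations, correct for dilution and collection volume, and divide by cell count. I'll recommend a protocol only if its lead exceeds the variation among cultures and sensors.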